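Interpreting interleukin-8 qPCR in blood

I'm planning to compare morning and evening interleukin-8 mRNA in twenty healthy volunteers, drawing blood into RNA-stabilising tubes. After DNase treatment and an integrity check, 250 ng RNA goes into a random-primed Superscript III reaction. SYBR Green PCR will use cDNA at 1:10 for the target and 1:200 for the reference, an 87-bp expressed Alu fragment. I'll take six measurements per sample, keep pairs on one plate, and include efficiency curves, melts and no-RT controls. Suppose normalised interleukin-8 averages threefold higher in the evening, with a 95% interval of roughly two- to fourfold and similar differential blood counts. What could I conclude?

The transcript begins in leukocytes, largely neutrophils, where it can be strongly induced if blood stands after collection. Stabilising tubes lyse the cells and halt both induction and decay at the draw, so the extracted RNA should represent circulating blood. Similar differential counts make a threefold change through cell proportions alone implausible. Extraction losses should affect target and reference broadly alike, and the integrity check covers degradation that might favour the short reference amplicon.

Genomic DNA could travel with the RNA, which matters because the genome contains about a million Alu copies. DNase may leave a trace, and some Alu signal in no-RT wells would be unsurprising. To create a threefold artefact, however, DNA would have to supply about two thirds of the morning reference signal and little in the evening. A no-RT gap of five cycles or more at matched dilution limits its share to roughly 3%.

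Random priming then copies Alu sequences embedded in many differently regulated transcripts, so the reference could itself vary. Yet pooling thousands of transcripts averages out their individual changes. Explaining the result would require the whole pool to fall about threefold every evening per 250 ng of RNA, which is unlikely in healthy people. It would also be visible as a shift of about 1.6 cycles in raw Alu values. At the final step, the different cDNA dilutions contribute a constant factor that cancels within each pair, provided both assays are within their tested linear ranges.

The supported conclusion is that whole-blood interleukin-8 mRNA is about threefold higher at the evening sampling time in these volunteers, plausibly two- to fourfold, and that this is not explained by major leukocyte proportions. It is a time-of-day difference in transcript abundance. Two time points do not establish an endogenous circadian rhythm, as opposed to effects of meals or activity, and protein secretion was not measured.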